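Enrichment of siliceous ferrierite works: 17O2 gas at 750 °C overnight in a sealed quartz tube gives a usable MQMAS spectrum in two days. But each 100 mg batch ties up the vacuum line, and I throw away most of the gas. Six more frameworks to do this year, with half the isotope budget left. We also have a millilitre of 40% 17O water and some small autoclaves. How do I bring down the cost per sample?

I would switch to exchange with your 17O water, which needs no vacuum line and lets you run samples in parallel. Rates vary with framework and defect content, so try ferrierite first against your gas-enriched benchmark.

1. Dry 100 mg of calcined zeolite and add 100 µL of water. Complete exchange would give about 25% 17O, and six samples plus the trial would use 0.7 mL.
2. Seal it in a small PTFE insert within your smallest autoclave. Minimise headspace, since 20 mL holds half your water as steam at 150 °C.
3. Start at 150 °C for three days, then dry, compare 17O signal per milligram and check diffraction and 29Si NMR for damage.
4. If the signal is weak, try a week or 175 to 200 °C. Confirm by MQMAS that all the expected sites appear, since partial exchange can bias intensities.
5. Dry gently and store dry, because washing with ordinary water can remove the label. Distil off any recoverable water for later trials.

A room temperature slurry is also worth trying, even for hydrophobic, low-defect frameworks, since a little water enters and Si-O-Si bonds break and re-form. A week of stirring may exchange roughly a tenth of the oxygen in ferrierite and a third to a half in MFI or chabazite, but check each material, as uptake can level off. For fragile frameworks, shaking is gentler but gives less exchange.

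Keep the gas for frameworks that resist water exchange. Reduce the tube's dead volume, heat several samples together in separate quartz cups, and recover the leftover oxygen on activated 5A sieve at liquid nitrogen temperature, in a vessel rated for the pressure on warming.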